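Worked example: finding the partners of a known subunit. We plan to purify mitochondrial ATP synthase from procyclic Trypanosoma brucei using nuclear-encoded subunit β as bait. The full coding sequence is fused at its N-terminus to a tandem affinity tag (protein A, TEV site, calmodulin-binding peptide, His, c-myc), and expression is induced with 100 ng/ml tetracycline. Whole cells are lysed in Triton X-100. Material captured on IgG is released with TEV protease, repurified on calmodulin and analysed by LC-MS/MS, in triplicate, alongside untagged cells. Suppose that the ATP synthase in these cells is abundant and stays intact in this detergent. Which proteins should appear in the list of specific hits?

Subunit β can only collect its usual partners if it reaches the place where they assemble. It is made in the cytosol with an N-terminal presequence, which directs it through the mitochondrial membranes and is then cut off in the matrix.

That makes the position of the tag decisive. Here, roughly 20 kDa of extra protein sits in front of the presequence, which generally needs to be at the N-terminus to work. Most of the fusion should therefore remain in the cytosol, where it may bind chaperones, aggregate or be degraded. Even if some were imported and processed, cleavage of the presequence would remove the tag with it. That β could join the enzyme but could not be captured on IgG.

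Could the bait meet its partners after the cells are lysed? Triton does mix the compartments, but β is tightly built into the α₃β₃ ring, and an intact complex is unlikely to exchange subunits appreciably during a cold purification. The enzyme's abundance and stability do not help when it carries no tag.

The controls will not flag the mistake. Proteins that bind the stranded bait will be absent from the untagged sample and may recur in all three replicates, so they will look specific.

To recover the enzyme, move the tag to the C-terminus, with protein A outermost, and confirm mitochondrial localisation and incorporation into the complex on a native gel. That construct should bring down α, γ, δ, ε, p18 and the associated stalk and membrane subunits.

With the construct as planned, expect the list to contain β itself, probably with cytosolic chaperones such as Hsp70 and perhaps ubiquitin or proteasome components. The other ATP synthase subunits should be largely or entirely missing.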